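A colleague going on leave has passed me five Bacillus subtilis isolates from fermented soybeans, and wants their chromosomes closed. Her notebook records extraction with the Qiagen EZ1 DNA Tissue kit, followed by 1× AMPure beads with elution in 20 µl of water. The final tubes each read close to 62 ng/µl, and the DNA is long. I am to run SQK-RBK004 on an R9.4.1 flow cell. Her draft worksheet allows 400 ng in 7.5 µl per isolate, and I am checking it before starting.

Extracts like these come from binding DNA to a solid surface, washing it and releasing it into fresh liquid. Whatever was used for the last elution is what accompanies the DNA into the transposase reaction.

That matters when tubes come straight from the EZ1, because its buffer is reported, on slim evidence, to inhibit the preparation at more than 2 µl. With such tubes I would stop at that volume and accept less DNA. Here, however, the last elution was from AMPure beads into water. The original buffer left with the supernatant and washes, so the whole 7.5 µl is available for extract.

Her worksheet stands. The concentration was measured on the final tubes, so I can use it directly: 400 ÷ 62 gives about 6.5 µl, and 1.0 µl of nuclease-free water completes each input. Another cleanup would only lose material. I will prepare all five at full input, sequence to at least 50× apiece and check each barcode's read lengths before assembling with Flye.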